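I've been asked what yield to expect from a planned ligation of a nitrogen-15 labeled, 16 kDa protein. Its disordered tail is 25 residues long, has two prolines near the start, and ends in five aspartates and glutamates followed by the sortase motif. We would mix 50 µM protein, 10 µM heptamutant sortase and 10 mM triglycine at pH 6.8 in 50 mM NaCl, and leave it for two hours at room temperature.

The recognition site is being grafted straight onto native sequence, presumably because that sequence is mobile. But mobility only tells me that an enzyme can get there. How readily it then binds and reacts can depend on the residues next door.

In this construct those residues are all acidic, which happens to be a poor setting for sortase. Perhaps the motif's leucine enters the hydrophobic pocket less easily, although charge hasn't been established as the cause. I can't give a percentage, but I expect incomplete conversion at two hours, and even at four. If we budgeted for a full yield, we would come up short of expensive labeled product.

The acidic run calls for a spacer, however disordered the tail is. I'll propose one glycine ahead of the motif, retaining the usual glycine behind it, and a four-hour incubation. That should give over 90%. A ten-residue glycine-serine spacer should reach completion within half an hour, but adds more foreign sequence than I want in an NMR sample. Before committing the labeled batch, I'll sample a small reaction every 30 minutes for intact mass. I'll divide product area by the sum of product, substrate and hydrolyzed protein, and stop when product levels off.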